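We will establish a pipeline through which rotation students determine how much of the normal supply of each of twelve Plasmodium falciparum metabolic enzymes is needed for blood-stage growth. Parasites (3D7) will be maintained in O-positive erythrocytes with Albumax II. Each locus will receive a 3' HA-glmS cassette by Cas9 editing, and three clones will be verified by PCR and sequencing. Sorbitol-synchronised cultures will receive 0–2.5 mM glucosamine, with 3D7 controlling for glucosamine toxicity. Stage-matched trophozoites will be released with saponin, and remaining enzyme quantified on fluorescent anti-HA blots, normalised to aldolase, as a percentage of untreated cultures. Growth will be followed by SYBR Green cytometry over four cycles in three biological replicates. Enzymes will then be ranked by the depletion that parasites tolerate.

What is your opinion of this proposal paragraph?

A parasite carrying HA-glmS begins experiencing the modification long before a student adds glucosamine. Its enzyme has a new C-terminus, its transcript has an altered 3' end, and its own glucosamine-6-phosphate may cause some ribozyme cleavage. It then spends weeks in selection and cloning. By the start of the assay, it may be growing well on substantially less enzyme than its parent, and correct sequencing would not reveal this.

Several later risks are reasonably covered. Glucosamine can slow growth at the upper doses, but treated 3D7 measures that effect. Delayed development could imitate depletion, which stage matching addresses. Saponin removes most host cytosol while largely preserving the parasite membrane, and aldolase corrects for loading. Four cycles allow inherited enzyme to be diluted and delayed growth defects to emerge.

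The starting level remains unmeasured, however, because parental 3D7 gives no anti-HA signal. As an illustration, if tagging leaves 40 percent of normal abundance and glucosamine reduces that to a quarter, the blot reports 25 percent while the parasite is living on 10 percent. Another enzyme unaffected by tagging could give the same reading with a very different requirement. This offset will probably vary among loci, and all three clones would share it, so it could reorder the ranking.

Timing also matters. The ribozyme removes RNA, while existing protein declines according to its stability and dilution. A stable enzyme blotted in the first cycle may be much scarcer by the cycle in which growth slows, and the paragraph does not say when samples are taken.

The pipeline is workable, but there is a considerable risk that its percentages will not represent normal supply. It should proceed with two changes. Most importantly, measure each enzyme in untreated tagged clones against stage-matched 3D7, using targeted mass spectrometry of native peptides, and rescale the blots accordingly. Also specify that blots come from the cycles used to score growth, once depletion has levelled off.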